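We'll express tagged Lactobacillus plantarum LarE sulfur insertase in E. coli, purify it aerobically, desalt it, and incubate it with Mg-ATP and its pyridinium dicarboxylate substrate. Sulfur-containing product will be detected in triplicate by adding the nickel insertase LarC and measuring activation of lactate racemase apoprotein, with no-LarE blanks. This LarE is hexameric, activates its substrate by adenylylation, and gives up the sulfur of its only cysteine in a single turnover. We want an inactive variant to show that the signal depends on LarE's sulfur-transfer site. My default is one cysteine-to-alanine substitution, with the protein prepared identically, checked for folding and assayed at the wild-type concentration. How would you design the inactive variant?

Let's see whether an alanine variant could still give a signal. The transferred sulfur comes from the cysteine itself, and there's only one, so no neighbouring thiol can stand in. Could sulfur carried over from E. coli reload the site? The wild type is left with dehydroalanine after donating its sulfur, and that reactive residue could accept more, but alanine has no such chemistry. Some relatives use an iron-sulfur cluster instead, though that takes several cysteine ligands, which this protein lacks. Desalting also removes most free sulfide.

What about the hexamer? Mixed assemblies would matter if wild-type subunits were around, but you're expressing the variant on its own in a host without the Lar pathway, so all six sites will be mutant.

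It may well still adenylylate the substrate. That's useful, though, because you want to remove sulfur transfer while disturbing as little else as possible. The adenylylated intermediate lacks the sulfur ligands needed to make the nickel cofactor, so it shouldn't activate the racemase. An ATP-site mutation would block the earlier step and answer a different question, while serine would put a potential nucleophile beside the activated substrate for no benefit.

Could it look inactive for the wrong reason? With a single turnover, product scales with the amount of competent protein, so misfolding or underloading would matter, but your folding check and matched concentration cover those. Any cofactor arriving with LarC or the apoprotein will show in the no-LarE blanks, and the identically prepared wild type will show whether the cysteine survives aerobic purification and the coupled assay works.

So I'd expect the variant to sit at the blank level. I'd make the single cysteine-to-alanine substitution and run it exactly as you've planned.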